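If you top up a stimulus, do you top up its effect? Psychologists play mood-setting clips before each batch of decisions, and participants report being moved every time. Yet by the third batch, most of the influence on their decisions has gone. Nobody knows why. The general point is that a treatment can be visibly present while its hold on the outcome you care about slips away.

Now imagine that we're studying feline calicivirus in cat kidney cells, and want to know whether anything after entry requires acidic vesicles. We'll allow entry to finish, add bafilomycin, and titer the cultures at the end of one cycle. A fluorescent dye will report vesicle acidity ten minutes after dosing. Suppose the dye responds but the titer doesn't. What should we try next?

Look at how long the treatment has been running when the later events arrive. A system that has lived with a disturbance often reacts less than one meeting it afresh. Our dye is like the mood rating, evidence that the treatment registered, and late viral growth is like the third batch of decisions. We might wrongly announce that acidity is irrelevant.

The psychologist can move the important decisions earlier. We can't move viral assembly, so we move the drug later. In a picornavirus, ammonium chloride can spare final yield when given throughout, yet slash it when first given during exponential growth. Whether our virus and drug behave that way is unknown, but continuous treatment alone leaves the requirement open. So chart the growth curve, and start separate cultures before the rise, halfway up, at the top and on the plateau. Harvest them together, and measure vesicle pH during the rise under both schedules before drawing a negative conclusion.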